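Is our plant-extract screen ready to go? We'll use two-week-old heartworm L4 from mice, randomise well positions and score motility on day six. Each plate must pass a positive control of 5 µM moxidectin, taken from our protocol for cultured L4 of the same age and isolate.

**Best answer:** Your pass criterion was set on laboratory-grown material, which often succumbs more readily than its natural counterpart. Similarly, targocil stops staphylococci in broth but, for unexplained reasons, can fail to curb their wall polymer in serum at far greater doses.

Your control will leave most mouse-reared larvae moving, and you will reject sound plates.

Host-reared L4 have a moxidectin IC50 around 50–65 µM, compared with 0.3 µM in the stunted, probably frailer cultured ones. First titrate the control on mouse-reared larvae at 10, 30, 60 and 100 µM, adding 200–300 µM only if soluble in complete medium. Match the vehicle, and set your pass mark from the paralysis that a dissolved dose actually achieves.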